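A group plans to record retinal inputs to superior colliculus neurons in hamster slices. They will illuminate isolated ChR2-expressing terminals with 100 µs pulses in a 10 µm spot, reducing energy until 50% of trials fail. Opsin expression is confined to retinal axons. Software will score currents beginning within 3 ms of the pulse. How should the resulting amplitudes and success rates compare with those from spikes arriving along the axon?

Model answer: Direct photocurrent in the recorded neuron is no concern, since only retinal axons carry the opsin.

More important is that the structure being measured is itself driven to the edge of activation. A response started that way can develop slowly and remain incomplete.

In cerebellar mossy fibers, near-threshold light can produce miniature-sized currents, about 40% of unitary amplitude, several milliseconds late. Reduced calcium entry during slow depolarization is the probable cause. The effect is not found consistently across labs, so in retinal terminals it is a possibility to test. If present, it would lower the amplitudes, and the 3 ms window would score late successes as failures. The connection would look both weaker and less reliable than it is.

The group should widen the window to at least 10 ms and record 80–100 trials at each of a series of energies, for every terminal. Successes that become larger and earlier would point to partial release near threshold. Unitary values belong at the lowest energy where success size and failure rate both flatten, with isolation confirmed by moving the small spot off the terminal.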